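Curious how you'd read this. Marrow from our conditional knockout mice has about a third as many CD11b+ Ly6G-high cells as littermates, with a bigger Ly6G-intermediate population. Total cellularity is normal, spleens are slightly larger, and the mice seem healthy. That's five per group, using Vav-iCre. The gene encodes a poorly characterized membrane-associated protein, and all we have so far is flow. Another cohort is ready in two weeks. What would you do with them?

My best bet is a partial block in late neutrophil maturation, with some compensatory splenic granulopoiesis. However, mature neutrophils carrying less surface Ly6G would give the same plot, which is plausible when a membrane-associated protein is missing. Increased release or turnover comes third.

I'd build the cohort around sorting Ly6G-intermediate and Ly6G-high cells from both genotypes for blinded cytospins. Segmented nuclei in the knockout's intermediate gate would favor a marker defect, while myelocytes and metamyelocytes would support a block.

From the same mice, I'd also collect:

- Blood counts, smears and absolute neutrophil numbers per femur and spleen, to distinguish shortage from redistribution.
- Flow with c-Kit, CXCR4, CXCR2 and CD101, excluding Siglec-F and CD115-positive cells, to stage maturation without Ly6G.
- Surface versus total Ly6G, plus CD24 or FLAER, because Ly6G is GPI-anchored.
- Sorted-cell RNA for Ltf, Mmp9 and confirmation of deletion.

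Beforehand, pilot the panel on spare marrow and check whether the high and intermediate gates add up to similar totals in your existing files. Include Cre-positive controls if available.

If the cells really are immature, follow with G-CSF cultures and 50:50 mixed chimeras to test whether the defect is cell-intrinsic. If they're mature, pursue Ly6G expression and trafficking.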